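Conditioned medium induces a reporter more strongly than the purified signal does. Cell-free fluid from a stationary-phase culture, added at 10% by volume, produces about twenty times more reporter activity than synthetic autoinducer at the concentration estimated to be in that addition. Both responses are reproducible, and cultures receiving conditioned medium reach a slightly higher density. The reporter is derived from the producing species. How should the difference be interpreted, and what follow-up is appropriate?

The most likely explanation is that the conditioned medium contains one or more additional signals. A reporter derived from the producing species probably retains receptors for all of its autoinducers, and these can act synergistically. In Vibrio harveyi, for example, three signals feed one pathway, and unoccupied receptors oppose activation. The next possibility is that the doses are not really matched, because the estimate is low or the synthetic material is degraded or is the wrong isomer or analogue. On a steep response curve, a small error can produce a large difference. Slightly better growth is unlikely to explain twentyfold induction by itself, although it could bring forward autoinduction if the reporter still makes its own signal.

Start with a full titration of the synthetic compound from a fresh stock, spanning about a hundredfold either side of the estimate, alongside twofold dilutions of conditioned medium from 20% downwards. Match solvent and pH, use three independent cultures, and compare activity per OD at the same density. If enough synthetic signal reaches the same maximum, a dose or potency error remains plausible, and the concentration in the fluid should be measured, ideally by LC-MS with a spiked standard. If it plateaus well below, another component is probably involved.

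The most informative companion experiment uses fluid from a mutant lacking the known synthase, tested alone and with synthetic signal added at the estimated concentration. If the mixture restores full activity, the estimate was reasonable and something else in the fluid supplies the boost. Fluids from other synthase mutants, or reporters lacking individual receptors, can then identify the pathway. Without mutants, separate the fluid by ethyl acetate or C18 extraction and test each fraction, including the aqueous one, with and without synthetic signal.

Include a constitutive version of the same reporter if available. If conditioned medium boosts that too, the effect is at least partly metabolic, and the comparison should be repeated in richer, well-buffered medium before pursuing a second signal.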